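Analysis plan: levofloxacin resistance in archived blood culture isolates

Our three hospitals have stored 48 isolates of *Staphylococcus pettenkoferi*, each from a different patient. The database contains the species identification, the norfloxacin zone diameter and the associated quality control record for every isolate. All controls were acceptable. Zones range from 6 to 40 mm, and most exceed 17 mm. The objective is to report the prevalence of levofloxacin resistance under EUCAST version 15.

Obtain a levofloxacin minimum inhibitory concentration (MIC) for every isolate measuring from 17 mm to roughly 30 mm before counting it. This species centres on about 36 mm, and resistant isolates can reach 22–25 mm. Accepting every pass at the genus cutoff would therefore risk understating prevalence, however good the controls.

Use broth microdilution, and include isolates below 17 mm, which may resist only norfloxacin. Score MICs above 1 mg/L as resistant, and those above 0.001 up to 1 mg/L as "susceptible, increased exposure". Retest discordant isolates by gradient strip, counting confirmed resistance regardless of zone. List any that need an MIC but cannot be revived as "not determined".

The 30 mm limit is provisional and has little evidence behind it. Assess it by extending MIC testing to the rest of the archive, plotting diameter against MIC, and moving the limit to near the lower edge of the large-zone cluster.

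Report prevalence from the MICs. Also report the miss rate, calculated as resistant isolates that passed divided by all resistant isolates, and give confidence intervals for both.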